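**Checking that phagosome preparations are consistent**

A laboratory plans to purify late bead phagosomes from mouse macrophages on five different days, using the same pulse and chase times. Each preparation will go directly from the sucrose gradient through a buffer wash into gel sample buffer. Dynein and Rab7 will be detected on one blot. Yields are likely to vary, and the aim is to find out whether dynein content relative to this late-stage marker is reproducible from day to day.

A marker makes a sound reference when the comparison does not itself disturb it. Rab7 can fail that test after cholesterol extraction with methyl-β-cyclodextrin, which can remove about half of it while dynein stays attached, inflating the ratio. That effect varies between laboratories and should be checked wherever extraction is used. These five preparations go from gradient to gel with their cholesterol intact and share one maturation time, so ordinary normalization to Rab7 is appropriate.

Run a dilution series to find the linear range of both antibodies, and load all five samples within it. Subtract local background from each band, then divide the dynein signal by the Rab7 signal in the same lane. This cancels differences in yield and loading. Calculate the coefficient of variation as the standard deviation of the five ratios divided by their mean. Replicate lanes of a single sample show how much scatter comes from blotting alone.

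Report dynein per Rab7, and accept the preparations as consistent if their variation is close to that technical scatter.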